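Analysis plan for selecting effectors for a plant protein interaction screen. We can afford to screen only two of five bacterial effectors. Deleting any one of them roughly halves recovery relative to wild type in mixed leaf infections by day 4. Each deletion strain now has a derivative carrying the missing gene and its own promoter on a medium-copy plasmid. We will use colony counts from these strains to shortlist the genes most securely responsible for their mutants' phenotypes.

The shortlist will be decided only after a late-plateau harvest. Rescue from a plasmid may take far longer to appear than the original defect, so selection on day 4 could discard valid genes. Selection at the start of the plateau could simply favor whichever construct acts soonest.

**Schedule.** A wild-type growth curve will locate rapid growth, the early plateau and the late, symptomatic plateau. We provisionally assign days 4, 7 and 14, with the last as the primary endpoint, and will inoculate plants for all three. Support for these dates comes from very few genes in one host, so each candidate gets a full time course. Any transient defect will be assessed while present.

**Competitions.** We will retain the native promoters because constitutive expression may fail to rescue or impose its own cost. Every deletion and every derivative will face wild type separately at 1:1. Each harvest will include at least three replicates in each of three experiments. We will run empty-vector controls and measure plasmid retention.

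**Estimation.** We will analyze the logarithm of the competitive index, CI = (test/wild type recovered) ÷ (test/wild type inoculated). Confidence intervals will be reported so that imprecision is not mistaken for wild-type fitness.

**Selection.** A gene qualifies when its deletion remains attenuated and its derivative has a significantly higher CI on the same day. Qualifying genes with a CI indistinguishable from 1 and a narrow interval rank first, as consistent with full rescue. Those still below 1 rank next, as partly rescued. Lack of early rescue carries no penalty.

**Unresolved candidates.** Where no rescue is detectable even late, wild type bearing the construct will compete against plain wild type in leaves and rich medium. A cost confined to leaves points to an infection-specific effect, and one in medium points to burden or toxicity. These genes will be held for independent deletions and single-copy chromosomal complementation.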